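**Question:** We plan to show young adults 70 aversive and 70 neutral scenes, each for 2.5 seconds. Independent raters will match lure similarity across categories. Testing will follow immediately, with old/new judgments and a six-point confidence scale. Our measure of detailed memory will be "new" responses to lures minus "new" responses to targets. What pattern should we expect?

**Best answer:** Most people would ask whether one category has easier lures, but your matching addresses that. The harder problem is that two different processes push your number upward, so a category can lead on the strength of the wrong one. Neurologists meet this when scans suggest damaged white matter, although large fluid spaces nearby may be inflating the reading.

Your extra process is a lure failing to bring its original to mind. Expect neutral scenes to lead by several percentage points, which would tempt you to say that they are remembered in more detail.

"New" pools those retrieval failures with noticed changes, and confidence ratings won't unpool them. Add a "similar" button and unrelated foils for both categories, then score P(similar | lure) − P(similar | foil). In your conditions, that index should favour aversive scenes. Make it your primary outcome, and don't count "new" responses to lures as successes.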